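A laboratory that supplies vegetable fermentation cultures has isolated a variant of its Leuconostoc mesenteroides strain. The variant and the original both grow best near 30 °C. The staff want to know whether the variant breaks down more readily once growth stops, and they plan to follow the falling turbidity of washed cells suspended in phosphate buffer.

Test both strains with and without 0.05% Triton X-100, at their growth optimum and at a moderately higher temperature, here 30 and 37 °C. Make warm, detergent-free buffer a main comparison. Triton speeds clearing, but it permeabilizes membranes and can hide differences that depend on them. Plain buffer at 30 °C may yield too little lysis to separate the strains, whereas warming increases lysis without detergent. Compare strains within each condition, using at least three independent cultures of each. Support for this design comes from one lactococcal family, so check any Leuconostoc difference on another day.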